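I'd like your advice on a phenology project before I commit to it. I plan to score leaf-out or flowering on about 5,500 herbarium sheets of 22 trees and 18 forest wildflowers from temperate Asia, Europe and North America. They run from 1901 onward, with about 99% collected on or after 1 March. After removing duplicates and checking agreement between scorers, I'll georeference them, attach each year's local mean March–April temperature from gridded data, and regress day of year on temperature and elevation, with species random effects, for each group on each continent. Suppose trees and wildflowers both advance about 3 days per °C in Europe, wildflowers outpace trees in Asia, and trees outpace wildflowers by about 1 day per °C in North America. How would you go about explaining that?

Before reaching for biology, I'd ask whether March–April temperature represents spring equally well for all these plants. If North American wildflowers responded to an earlier period than the trees, their slope could be flattened. But almost all the sheets date from March onward, so the window precedes or overlaps nearly every event, and across a wide geographic sample, places warm in March and April are also warm in February and May. To create the whole gap, the mismatch would have to remove roughly a quarter to a third of one group's slope while sparing the other, and act differently in Europe and Asia. I'd expect a smaller shift, and would confirm that by refitting with neighbouring windows.

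I'd also wonder how much of each slope comes from differences between places, which include local adaptation and day length, and how much from warm and cold years. That could matter for forecasts, although it wouldn't erase the observed association. Splitting temperature into site means and annual anomalies would separate the two.

Finally, each continent has only about six or seven species per group, so one unusual species could move an average appreciably. I'd allow species their own slopes and drop each in turn, though it would take an extreme outlier to supply the entire gap.

I would treat the pattern as a probably real difference among these floras, and first ask which group changes between continents. My leading hypothesis would be that buds in the canopy track air temperature, while wildflowers track soil temperature and snowmelt, whose coupling to air varies regionally. Inherited differences in chilling and photoperiod requirements come next. I'd test these by adding snow cover and winter chilling, and by comparing related species across continents. The regression alone won't identify the cause, but it implies that warmer springs shorten the wildflowers' lead in North America, preserve it in Europe and lengthen it in Asia.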